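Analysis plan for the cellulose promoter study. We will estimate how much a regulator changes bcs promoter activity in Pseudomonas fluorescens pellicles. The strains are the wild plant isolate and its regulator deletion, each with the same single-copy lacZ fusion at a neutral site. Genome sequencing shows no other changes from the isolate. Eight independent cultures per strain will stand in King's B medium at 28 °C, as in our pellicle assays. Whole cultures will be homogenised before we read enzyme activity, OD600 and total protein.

The analysis will be a direct comparison of the two strains. Such a ratio can mislead when both strains carry a polysaccharide synthesis deletion for easier handling, because that deletion may interact with the regulator mutation. Here the reporter and regulator deletion are the only changes to the wild isolate, so the matrix genes are intact. Growth conditions also match the phenotype. No additional strains or interaction test are needed.

For each homogenate, we will compute Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). Protein readings will be used to confirm that OD600 tracks biomass equally in both strains.

We will compare log activities with Welch's t-test, treating each culture as one replicate. Exponentiating the mean difference and its 95% confidence limits will give the mutant-to-wild-type ratio, which we will report with the absolute difference in Miller units.

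That ratio will be accepted as the regulator's effect under these conditions. A narrow interval around one will be read as no substantial effect on this promoter.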